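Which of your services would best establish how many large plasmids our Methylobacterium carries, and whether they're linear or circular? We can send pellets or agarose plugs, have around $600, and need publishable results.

I'm an AI assistant, so I can't take samples or quote prices, but what I would request from a core facility is PFGE of undigested and S1-treated plugs, plus long-read genome sequencing. For one strain, $600 may cover both at academic rates. If it won't, buy the sequencing first.

Nanopore bacterial genome sequencing typically costs about $100 to $250, with Illumina polishing somewhat more. Ask for 50 to 100 times coverage, a read N50 above 20 kb, the raw reads and the assembly graph, and mention the high GC content. Circular plasmids should close, with reads spanning the junction. A contig that fails to close is not necessarily linear, so look for reads stopping at fixed ends and for terminal inverted repeats. PacBio HiFi is a good alternative if the price is similar.

PFGE supplies the independent physical evidence. Linear plasmids run at their true size without S1, whereas large circles often stay in the well or migrate anomalously, and give a band of the correct size after S1. Ask for treated and untreated slices side by side, with lambda and yeast chromosome markers. A reasonable start is 1% agarose in 0.5× TBE at 6 V/cm and 14°C, switching from 10 to 90 seconds over 22 hours. Methylobacterium can carry megaplasmids above 1 Mb, which may need a second run with longer pulses.

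A band at the same position in both lanes means at least one plasmid, possibly linear. Some circles band without S1, and a circle opened by S1 can land on a linear plasmid of similar size, so compare the count with the assembly. If they disagree, blot both lanes, including the wells, with a probe unique to each replicon. A hidden circle's signal moves from well to band after S1.

Send a frozen pellet for sequencing and proteinase K-treated plugs, chilled in EDTA but never frozen, for PFGE. Make both from the same young culture, washing the cells well to remove polysaccharide. Check each provider's requirements first, and keep spare plugs and a glycerol stock.

If you can't find affordable PFGE, well-supported closed assemblies are routinely published on their own. Either way, save some money to confirm any apparently linear replicon, since that is the claim reviewers will question. Use an enzyme that cuts it once, well away from the putative ends: a circle gives one full-length fragment and a linear plasmid two shorter ones.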